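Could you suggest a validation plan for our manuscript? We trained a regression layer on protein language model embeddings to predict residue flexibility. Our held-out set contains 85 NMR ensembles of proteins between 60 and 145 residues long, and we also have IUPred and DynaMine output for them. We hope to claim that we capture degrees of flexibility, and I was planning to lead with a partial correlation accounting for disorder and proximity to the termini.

Lead with a contest against predicted secondary structure. A model that only distinguishes loops from helices and strands would survive both of your controls.

1. Align each ensemble in moving ten-residue windows, and average every residue's RMSD across its windows.
2. Convert PSIPRED predictions into a baseline with helix at 1, strand at 2 and coil at 3.
3. Obtain per-protein Spearman correlations with RMSD for your model, the baseline, IUPred and DynaMine, the last expressed as 1 − S². Use average ranks for ties.
4. Subtract the baseline's correlation from yours in each protein. Report the medians, the median difference and a Wilcoxon signed-rank test. Your claim stands or falls here.
5. Evaluate CABSflex the same way, supplying one experimental model per protein. Expect something near 0.7, which gives readers a practical upper reference. State how often each method reaches 0.6 and 0.7.

Keep the partial correlation only with secondary structure added as a covariate. Word any success as better ranking of local ensemble variability, since amplitudes and timescales need evidence such as relaxation data.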